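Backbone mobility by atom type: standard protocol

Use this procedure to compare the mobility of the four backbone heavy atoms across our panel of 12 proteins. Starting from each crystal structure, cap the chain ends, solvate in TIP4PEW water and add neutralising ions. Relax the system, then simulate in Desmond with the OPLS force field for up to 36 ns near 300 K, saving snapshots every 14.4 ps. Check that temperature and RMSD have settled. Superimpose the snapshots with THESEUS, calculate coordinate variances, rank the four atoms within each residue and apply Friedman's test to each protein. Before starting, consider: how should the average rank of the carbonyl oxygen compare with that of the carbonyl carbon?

The peptide unit behaves as a nearly rigid plane, and much of its fast motion is rocking about the line joining neighbouring alpha carbons. The carbonyl carbon lies roughly 0.5 Å from this line and the oxygen roughly 1.7 Å from it. Both atoms share the overall movement of their segment, but rocking moves the oxygen about three times as far, adding roughly ten times as much variance. This motion occurs on picosecond timescales, so runs of tens of nanoseconds sample it well.

The ranking might seem to depend on OPLS holding the oxygen too loosely. Torsional and hydrogen-bonding parameters do affect how widely the plane rocks, and hence the size of the variances. However, the lever arm is set by bond lengths and angles, which are nearly identical among standard protein force fields. Tighter or looser rocking still moves the oxygen further than the carbon, and ranking within a residue depends only on that order. The choice of force field should therefore not change this comparison.

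Expect the carbonyl oxygen to have a clearly higher average rank than the carbonyl carbon in all 12 proteins. With 1 as the lowest variance, oxygen should approach 4, while the carbon should lie in the lower group with N and Cα. Friedman's test should detect a difference among atom types, and a corrected pairwise comparison should separate O from C.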